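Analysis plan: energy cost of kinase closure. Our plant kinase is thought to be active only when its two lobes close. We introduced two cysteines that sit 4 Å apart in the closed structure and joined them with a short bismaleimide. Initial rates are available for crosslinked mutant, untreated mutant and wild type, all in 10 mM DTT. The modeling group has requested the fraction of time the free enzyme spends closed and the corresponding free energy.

The natural first move is to take the closed fraction, p, as the untreated rate divided by the crosslinked rate. However, cysteines this close can form a disulfide that may survive 10 mM DTT. We will assume the untreated mutant is already partly locked, which would make closure look too favorable, and establish an unlocked rate first.

1. Assay all three proteins in 0, 10, 25, 50, 100 and 150 mM fresh DTT. Bismaleimide links resist reduction, so losses confined to untreated mutant suggest a disulfide, while shared losses suggest general inhibition.
2. Select the lowest concentration and shortest incubation giving a low plateau in the untreated-to-crosslinked ratio. Evidence for needing over about 50 mM comes from one helicase, so our own curve will decide.
3. Remeasure both rates with that concentration present throughout, since dilution may allow reoxidation.
4. Confirm reduction by acid quenching, denaturing alkylation and mass spectrometry.

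Only then will we calculate p and ΔG = −RT ln[p/(1 − p)], assuming the reference is fully crosslinked and matches the natural closed state's activity.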